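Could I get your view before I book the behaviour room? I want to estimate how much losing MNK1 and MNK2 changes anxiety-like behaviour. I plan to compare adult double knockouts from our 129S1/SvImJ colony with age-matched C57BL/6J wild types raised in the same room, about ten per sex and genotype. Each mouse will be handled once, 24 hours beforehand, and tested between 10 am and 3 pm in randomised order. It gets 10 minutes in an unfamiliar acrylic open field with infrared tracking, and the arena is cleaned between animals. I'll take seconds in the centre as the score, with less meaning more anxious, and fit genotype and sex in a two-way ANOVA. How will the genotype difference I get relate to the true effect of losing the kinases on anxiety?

Let's write down what differs between our two groups. One lacks MNK1 and MNK2 and is 129S1/SvImJ, while the other has both kinases and is C57BL/6J. Our measured difference is therefore the kinase effect plus the strain effect. Sharing a room and randomising test order leave that intact, and the ANOVA cannot separate the two because every knockout belongs to one strain and every control to the other.

Could the strain term be small enough to ignore? It would have to be much smaller than the knockout effect, and that is unlikely with this pair. Ordinary 129S1 mice are characteristically less exploratory and more anxious-looking in an open field than C57BL/6J mice, usually with substantially less centre time. That gap could easily match or exceed the effect of the mutations. We would expect our knockouts to look anxious even if the kinases did nothing.

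We should also ask whether less centre time just means less movement. A mouse that sits by the wall scores as anxious whatever its reason, and one that freezes where we place it in the centre can score as bold. We have no particular evidence of a motor defect from kinase loss, but low activity is typical of 129S1, so this is mainly another route for strain to affect the score. Distance travelled and the fraction of that distance in the centre will help us interpret it, though neither removes the confounding.

Our result will most likely be shifted towards greater anxiety in the knockouts, exaggerating a true increase, creating one from nothing, or masking or reversing a true decrease. Before booking, we should arrange controls on the same background, ideally littermates from double-heterozygote crosses. Since those yield only one in sixteen of each desired genotype, closely related 129S1 wild types derived from the same colony are a practical second choice. We can then keep the testing schedule and analysis, with locomotion reported alongside.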